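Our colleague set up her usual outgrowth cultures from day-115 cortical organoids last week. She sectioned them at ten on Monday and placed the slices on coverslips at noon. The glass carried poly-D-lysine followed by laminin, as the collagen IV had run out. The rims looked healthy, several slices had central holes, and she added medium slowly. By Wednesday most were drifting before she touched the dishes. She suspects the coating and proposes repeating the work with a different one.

Her diagnosis is reasonable. When mature organoid slices fail to stick, the first thing to examine is how long they floated after sectioning, because a wait of days can prevent attachment even on well-coated glass. Hers went from blade to coverslip in two hours, within the normal recovery of 1–3 hours. Delay is not the explanation, and she should go ahead and troubleshoot the surface.

The holes are no reason to change course. Old organoids commonly shed their dead centres, and rings with healthy edges can attach. Laminin without collagen, on the other hand, is a coating she has not validated.

I recommend this repeat.

1. Expose clean coverslips to fresh 0.1 mg/mL poly-D-lysine overnight, then wash them and let them dry.
2. Divide them into three sets. Give one equal parts of 50 µg/mL laminin and 100 µg/mL collagen IV, give another Matrigel, and give the third laminin alone as a reference. Incubate for an hour at 37°C and rinse in saline.
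3. Mount intact organoids from one batch in 3% low-melt agarose, and cut 200–250 µm slices under ice-cold buffered saline.
4. Retain the two-hour interval, with the slices resting in the incubator.
5. Share healthy slices from each organoid among the coatings, handling them with a wide-bore tip and adding medium as carefully as before.
6. Count those still in place at the two-day feed, and inspect for sprouting at about four days.
7. Immunostain the outgrowth to distinguish neurites from astrocytic processes.

One failed run does not prove that laminin alone is inadequate, which is why the reference set is worth including. If only that set lifts, she can adopt either alternative. If all three lift, she should examine the poly-D-lysine stock, the glass and the viability of the tissue next.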